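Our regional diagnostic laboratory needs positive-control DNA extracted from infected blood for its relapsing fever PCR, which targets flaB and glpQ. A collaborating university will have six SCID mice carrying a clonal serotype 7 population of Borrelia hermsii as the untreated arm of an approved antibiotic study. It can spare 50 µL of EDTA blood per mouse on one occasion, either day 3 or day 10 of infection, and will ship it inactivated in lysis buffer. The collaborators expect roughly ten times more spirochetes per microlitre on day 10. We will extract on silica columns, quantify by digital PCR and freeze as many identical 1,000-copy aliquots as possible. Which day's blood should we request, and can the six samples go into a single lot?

Waiting longer gives the spirochetes more time to multiply, but it ordinarily also gives the host time to clear them. In a normal mouse, antibodies would remove serotype 7 within about the first week, and day 10 could fall in a trough or a relapse of mixed serotypes. SCID mice lack functional B and T cells, and these are untreated, so the spirochetemia should stay high. That agrees with your collaborators' expectation of a tenfold gain.

Could the longer infection make the six samples differ in a way that matters? Serotype switching occurs spontaneously even without antibodies, so the populations may not remain purely serotype 7. However, switching changes the surface protein gene at a plasmid expression site, whereas flaB and glpQ are conserved chromosomal genes. All six mice carry the same clone and should supply the same target sequences. Differences in bacterial load, or in chromosome copies per spirochete, do not matter either, because you will count target copies in the pooled DNA.

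More material could also overload a column or bring more inhibitor, but the blood volume is the same on either day, and 50 µL is well below the 200 µL that a typical blood column accepts. The richer extract will need more dilution to reach 1,000 copies, so each aliquot should contain less mouse DNA and residual heme. The mice could be sicker by day 10, but that bleed is offered within the approved study, and at the expected density even one mouse would yield more than all six on day 3.

Keeping the samples separate would give you six lots to quantify and validate, which works against your aim of identical aliquots.

Request day 10 blood and combine all six extracts into one well-mixed lot, then assign its flaB and glpQ concentrations by digital PCR. I am confident in both choices. Make the final dilution in buffer containing carrier nucleic acid, since so little DNA can otherwise be lost to the tube walls.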